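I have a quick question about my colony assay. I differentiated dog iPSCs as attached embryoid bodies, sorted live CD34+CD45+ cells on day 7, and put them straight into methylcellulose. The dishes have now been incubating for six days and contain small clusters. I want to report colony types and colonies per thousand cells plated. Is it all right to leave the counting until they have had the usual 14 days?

Yes, score them at 14 days. Waiting is a problem in the embryoid body culture, where canine double-positive cells emerge around days 6–7 and can be lost by day 9. You sorted on day 7, so you have already captured them. Each colony records a founder's potential even after its descendants lose CD34.

Keep the dishes humidified and undisturbed, then count erythroid, macrophage and mixed colonies, including small ones. Divide each count by the cells plated and multiply by 1,000. Expect mainly small, primitive-type erythroid colonies.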